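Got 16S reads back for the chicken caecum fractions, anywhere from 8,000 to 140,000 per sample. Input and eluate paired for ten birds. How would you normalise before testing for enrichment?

I'd convert counts to centred log ratios (CLR) and test the eluate minus input difference within each bird. Log ratios handle the compositional nature of the data, and 8,000 reads is adequate for all but rare taxa, so I wouldn't rarefy for this test.

First remove contaminants flagged by your blanks, then keep taxa with at least ten reads in either fraction of about half the birds. Don't require presence in the input, since your best captures may be undetectable there. Add a pseudocount of 0.5, transform, and run paired Wilcoxon tests with Benjamini-Hochberg correction. ALDEx2 in paired mode is a convenient way to do much the same while allowing for uncertainty in low counts. If you need covariates, use ANCOM-BC2 with bird as a random effect.

Check whether depth tracks fraction, because zeros in consistently shallower libraries can create false differences. If it does, repeat the analysis with each pair subsampled to its lower depth and trust the hits that survive. For diversity comparisons, rarefy everything to 8,000.

Plot each bird's paired values alongside the effect sizes. CLR enrichment is relative to the average taxon, so claims about absolute recovery need total 16S qPCR on both fractions. If you had one intended target, test its log ratio against all other reads as your primary result.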